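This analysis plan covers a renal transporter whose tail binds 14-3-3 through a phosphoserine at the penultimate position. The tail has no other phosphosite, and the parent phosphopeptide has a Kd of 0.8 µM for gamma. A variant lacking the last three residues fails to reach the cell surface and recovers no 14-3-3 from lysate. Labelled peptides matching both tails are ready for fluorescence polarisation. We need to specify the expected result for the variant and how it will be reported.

Lysate binding signals arise in two steps: a kinase phosphorylates the tail, and 14-3-3 binds the product. With partner in excess at concentration P, occupancy is about f × P/(Kd + P), where f is the phosphorylated fraction. Deleting only the residue after the phosphoserine can impair both steps, so such a mutant may look dead in cells although its synthetic phosphopeptide binds just 3 to 25 times more weakly than its parent.

Our deletion removes three residues, including the phosphoserine. Synthesis therefore has no missing phosphorylation to restore, and we will take the cellular result at face value. We expect no measurable specific binding.

We will titrate 10 nM of each peptide with gamma from 1 nM to 100 µM, including unphosphorylated parent as the negative control. Curves showing binding will be fitted to signal = baseline + amplitude × P/(Kd + P). If the variant tracks the negative control while the phosphorylated parent binds normally, we will report no detectable binding up to 100 µM. No kinase comparison is needed.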